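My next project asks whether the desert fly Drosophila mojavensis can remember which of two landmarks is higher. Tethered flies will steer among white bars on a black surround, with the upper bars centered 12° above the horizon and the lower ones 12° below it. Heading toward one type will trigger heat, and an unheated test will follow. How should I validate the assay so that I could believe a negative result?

Most people would first check that untrained flies distinguish the patterns and that trained flies escape the heat. Both checks can pass in a layout that gives poor memory. In melanogaster, memory for high versus low bars on black depends on the pair's average elevation, although spontaneous discrimination shows no evident trend. The best average is around +10°, and yours is 0°.

Make a second panorama with the same bars centered at +22° and −2°. Treat it as a candidate, since a desert species might favor another height. Fix each head at 0° pitch using an eyepiece scale, with the clamp in its working orientation, so that the bars fall on comparable parts of every eye. Alternate flies between the two panoramas and compare their preferences in the unheated test.

Should both fail, step the average from −20° to +30° by 10°, with different flies at each setting. Retest the most promising setting on a new batch. Begin with the 0° and +10° comparison, and let it choose the panorama for your main experiment.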